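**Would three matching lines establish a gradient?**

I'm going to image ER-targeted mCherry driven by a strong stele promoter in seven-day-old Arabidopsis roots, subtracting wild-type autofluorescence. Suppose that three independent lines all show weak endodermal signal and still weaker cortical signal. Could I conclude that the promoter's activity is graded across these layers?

**Best answer.** You'd be inferring where something is made from where it accumulates. A lasting label that gets loose overstates its source's reach, as when radioactive metal from dying tracked cells collects in bone and makes a PET scan suggest that they went there.

Your stele could be supplying the outer layers, making silent cells look weakly active. All three lines would agree, because they share the construct.

ER-targeted mCherry can yield free mCherry that moves through plasmodesmata, so the gradient alone proves little. Take thin confocal sections through endodermal and cortical nuclei, exposing for those cells. An ER network with a dark nucleus supports expression, whereas nuclear and cytoplasmic signal that fades outward points to movement. Check by RNA in situ hybridization before claiming graded transcription.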